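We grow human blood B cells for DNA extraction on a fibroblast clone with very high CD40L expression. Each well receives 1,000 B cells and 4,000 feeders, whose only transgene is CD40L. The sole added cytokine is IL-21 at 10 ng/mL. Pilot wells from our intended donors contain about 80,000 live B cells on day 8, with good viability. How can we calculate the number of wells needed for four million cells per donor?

The deciding detail is that IL-21 is the only cytokine supplied. Strong CD40L expression becomes a concern when IL-4 is also present, whether pipetted in or secreted by engineered feeders, because that pairing can depress early survival and expansion. Neither source exists here, so keep the clone and scale up by ordinary proportion.

Each well begins with N0 B cells. Division and death together produce a net fold expansion F, leaving N0·F live cells at harvest. Here F = 80,000/1,000 = 80. Death is already included in that figure, so do not multiply by viability again.

Separate wells grown identically add their yields. Thus W wells supply W·N0·F cells, and a target T requires

W = T/(N0·F) = 4,000,000/80,000 = 50 wells.

If you allow for losing a fifth during collection, seed 50/0.8 wells, rounded up to 63. That takes 63,000 B cells and 252,000 feeders per donor. Substitute each donor's own pilot mean, exclude fibroblasts from the counts, and retain the same plate format, feeding schedule and harvest day.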